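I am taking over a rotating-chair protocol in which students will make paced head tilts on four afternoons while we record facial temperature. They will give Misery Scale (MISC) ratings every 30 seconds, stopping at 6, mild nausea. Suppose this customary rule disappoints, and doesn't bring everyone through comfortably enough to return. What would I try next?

The rule assumes that a middling score means a bad outcome is still some way off. A ranking makes no such promise, since its last few stages can pass almost together. My stages from nausea to vomiting might all fit between two prompts, and I would be overestimating our warning time. In sustained fore-aft motion, roughly a quarter of repeat participants retch or vomit within half a minute of reaching 6. That estimate is loose and unexplained, and I can only suspect something similar in a chair.

So I would stop before nausea, which offers no dependable reserve. I would end runs at 4 or higher, have students call out changes at once, and allow no extensions for a flat trend. This is untested, so I'd pilot it, recording after the chair halts. Even twelve uneventful volunteers would leave a possible risk near 25%, so the sick bags stay.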